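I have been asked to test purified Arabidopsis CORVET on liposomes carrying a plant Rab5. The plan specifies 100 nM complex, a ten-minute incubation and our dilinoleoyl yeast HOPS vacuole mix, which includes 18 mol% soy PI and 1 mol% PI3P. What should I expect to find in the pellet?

These amounts were picked for a different target. If mine takes more input to get going, I could see nothing from a sound preparation. Neuron labelling has this problem: a trigger vector diluted for the hippocampus can leave infected cerebellar cells dark, probably because they need more copies.

PI3P could be my overdiluted trigger. I suspect that little will pellet, and I might wrongly report that the plant complex cannot tether.

What I know is that yeast CORVET needs about 10 mol% PI3P, though the plant requirement may differ. I'll compare 1, 5 and 10 mol%, setting PC to 47.6 minus the PI3P percentage and including Rab-free controls. All the other lipids will stay, since the yeast complex fails on simple dilinoleoyl PC/PE even with high PI3P.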